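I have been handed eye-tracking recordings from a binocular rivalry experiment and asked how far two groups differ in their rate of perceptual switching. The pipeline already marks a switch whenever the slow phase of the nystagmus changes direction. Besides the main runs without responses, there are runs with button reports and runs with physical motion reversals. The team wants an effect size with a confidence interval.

A quick subtraction of group means would probably make the groups look more alike than they are. Eye-based counts tend to inflate slow switchers and deflate fast ones, even while correlating near 0.9 with a reference. A steady trickle of false alarms plus a fixed proportion of misses would do that: M = hT + f, with measured rate M, true rate T, detected fraction h and false alarms per minute f. My main job is to estimate h and f.

First, I need reference rates from the button and reversal runs, spanning slow and fast people in each group. I will count only changes between different exclusive percepts, timed midway through any mixed period.

Second, I will plot detected against reference rates beside the identity line. The slope gives h and the intercept gives f. Sloppy pressing flattens the slope too, so I must check it against the physical reversals.

Third, I will pair individual events within a window of about 1.5 seconds centered on the typical lag, allowing for chance pairings. Hits and unmatched detections should agree with my fit.

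Fourth, I will see whether misses concentrate among closely spaced switches. Compression can arise without that, so a shorter filter might achieve nothing.

Fifth, I will compare h, f, blinks and tracking loss across groups. If errors differ, each group gets its own T = (M − f)/h. More false alarms in the faster group could even have widened the gap.

Sixth, if errors are shared, the difference is (M2 − M1)/h and the ratio is (M2 − f)/(M1 − f). I will bootstrap observers, refitting the calibration each time, and confirm that corrected held-out rates follow the identity line.

I will present both raw and corrected estimates. The evidence behind this comes from a single detector, so I cannot borrow coefficients, and mine may shift when people stop responding.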